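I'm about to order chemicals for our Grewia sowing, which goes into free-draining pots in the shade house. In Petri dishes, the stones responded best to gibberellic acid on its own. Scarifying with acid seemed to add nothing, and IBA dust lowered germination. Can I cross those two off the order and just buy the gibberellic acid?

Buy enough of all three for a pot test. With stony seed, the dish favorite can flop in soil while the combination thrives, possibly because watering washes gibberellin away before it penetrates an intact stone. That is not established for Grewia, so check it directly.

Compare no treatment, each chemical alone, acid plus gibberellin, and all three, with around 70 stones each. Apply acid first, neutralize and wash, then soak, and dust last, drying between steps. Pot and water normally. Drop an ingredient only after counting live seedlings for at least two months.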